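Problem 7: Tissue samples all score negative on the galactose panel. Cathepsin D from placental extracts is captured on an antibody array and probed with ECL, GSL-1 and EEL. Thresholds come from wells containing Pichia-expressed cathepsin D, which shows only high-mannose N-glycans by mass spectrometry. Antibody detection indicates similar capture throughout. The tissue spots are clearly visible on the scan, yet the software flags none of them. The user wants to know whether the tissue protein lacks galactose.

Suspect the threshold. All three lectins can bind high-mannose yeast protein, and ECL and GSL-1 may favor it over a galactosylated form, masking true positives. Not every lab sees this, so check whether your Pichia wells exceed buffer-only spots. Replace them with digested tissue protein, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Verify removal and recheck capture. Recalculate each threshold as the digested replicates' mean plus three standard deviations. Positives must exceed it and lose signal against mock digests. Leave EEL unscored until it has a demonstrated negative control.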